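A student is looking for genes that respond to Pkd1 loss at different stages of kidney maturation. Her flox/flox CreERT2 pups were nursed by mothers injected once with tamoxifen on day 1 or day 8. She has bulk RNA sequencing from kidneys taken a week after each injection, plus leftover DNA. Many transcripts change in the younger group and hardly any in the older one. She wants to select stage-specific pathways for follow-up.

**What must she establish before ranking pathways?**

She needs to know that deletion was comparable. After a single maternal dose, measured Pkd1 deletion can be tenfold lower in the second week than just after birth, a steeper fall than body size predicts. A response confined to rare cells would largely vanish in bulk RNA.

**How should she use the leftover DNA?**

For each induction day, she should count copies inside and outside the floxed region by digital PCR. With R as their ratio and R0 as the wild-type ratio, percent deletion is 100 × (1 − R/R0). Excised DNA surviving as circles can make this too low, so both groups also need a calibrated assay for the recombined junction. She should plan for 1% or less at day 8, merging wells until 100 junction positives give about 10% counting error.

**What if the older group has much less deletion?**

These data then cannot separate maturation from the number of cells affected. She should reduce the early dose, verify matching deletion across several litters and repeat the expression comparison.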